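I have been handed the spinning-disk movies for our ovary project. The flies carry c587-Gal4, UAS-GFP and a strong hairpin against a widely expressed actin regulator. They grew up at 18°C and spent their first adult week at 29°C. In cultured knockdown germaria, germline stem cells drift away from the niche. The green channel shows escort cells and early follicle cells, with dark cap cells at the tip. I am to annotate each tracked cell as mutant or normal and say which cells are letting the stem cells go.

Before I annotate anything, I need to stain sibling ovaries for the actin regulator, on exactly the same temperature schedule, and score the dark cells along with the green ones. The movies only show where Gal4 makes visible GFP. Much less activity may make enough hairpin to silence a gene. Also, c587 is active in most larval somatic precursors of the ovary, and I cannot assume that cap cells later replace what they lost.

My provisional labels are therefore strongly depleted for escort cells, depleted for early follicle cells, and reduced or undetectable for cap cells, despite the cool rearing. Germ cells should be unaffected. The terminal filament gets "presumably retained, unverified."

To recognize cells without Gal4, I will cross in PZ1444, which labels cap and escort cells, and separate the two by position and shape. Each type gets compared with the same type in driver-only controls, since cap cells may be dimmer to begin with:

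Fraction remaining = (knockdown intensity − background) / (control intensity − background).

Germ cells can serve as my staining reference if they express the protein. Cap cells cannot.

I will repeat this with an independent hairpin and dissect some females before the shift, because a normal-looking germarium at 18°C may already be short of protein. Gal80ts could limit developmental knockdown, but it would not stop weak adult activity at 29°C.

The evidence for cap cell depletion is qualitative, covers few targets and does not establish when the silencing happens. A stable protein or weak hairpin might leave those cells intact, so my own staining decides the final labels.

If cap cells are depleted, the drifting could originate in them, in escort cells or in both. I will attribute it to all the depleted cells until another driver or a cell-specific rescue, also checked by staining, separates them.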